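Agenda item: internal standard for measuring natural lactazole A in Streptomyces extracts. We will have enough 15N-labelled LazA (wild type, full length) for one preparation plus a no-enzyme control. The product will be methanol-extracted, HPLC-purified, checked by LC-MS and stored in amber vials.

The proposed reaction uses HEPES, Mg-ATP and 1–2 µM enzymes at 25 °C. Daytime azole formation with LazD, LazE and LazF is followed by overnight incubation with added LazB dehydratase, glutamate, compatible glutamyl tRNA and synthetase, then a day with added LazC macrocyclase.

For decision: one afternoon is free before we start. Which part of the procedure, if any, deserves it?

With labelled precursor for only one preparation, the failure that matters is one that consumes LazA without making lactazole A. The no-enzyme control could look perfect, and the final LC-MS would merely document the loss.

The ingredients seem complete. ATP supports cyclodehydration and tRNA charging, the tRNA is stated to be compatible, and full-length wild-type LazA supplies the leader. LazF provides both azoline oxidation and the glutamate elimination that completes LazB's work. Methanol extraction, HPLC and amber storage are reasonable for a thiopeptide, and backbone nitrogen labels will not exchange.

I am less comfortable with the order of addition. It assumes that all the azoles form first, all the dehydroalanines second, and the macrocycle last. That is a tidy description of thiopeptide chemistry, but in the producing cell the enzymes see the precursor together. Lactazole's core is rich in serines, including adjacent ones with different fates: one must become an oxazole while others become dehydroalanines. Modifying one residue changes its neighbour as a substrate, so forming or oxidizing that ring may depend on an earlier dehydration. Having LazF serve both processes makes such interleaving more plausible.

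A day without LazB could therefore leave stalled azolines to hydrolyse, or allow cyclization at the wrong position or time, producing a peptide that LazB cannot finish. The early enzymes remain in the tube, so a simple stall might recover, but a dead end would not. LazC needs correctly placed dehydroalanines to build the pyridine, and would then give little product or an incorrectly modified analogue, which is useless as this standard.

Could combining everything be worse? LazC might in principle close the ring early, but its own selectivity must normally prevent that on the native substrate. The enzymes already share a buffer and temperature, so staging buys no chemical compatibility. I cannot be certain that staging would fail, but it adds a risk for little benefit, and an afternoon is too short to rehearse that schedule.

The afternoon should go to the order of addition: rewrite the procedure as a single incubation, with all five Laz enzymes and the tRNA-charging system present before the labelled LazA goes in.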